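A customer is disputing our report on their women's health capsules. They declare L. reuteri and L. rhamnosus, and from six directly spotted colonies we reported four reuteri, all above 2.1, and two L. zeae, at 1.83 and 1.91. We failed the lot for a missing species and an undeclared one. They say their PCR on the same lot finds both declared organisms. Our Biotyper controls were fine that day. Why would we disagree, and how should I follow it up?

The customer is probably right, and your two zeae colonies are very likely their rhamnosus. These close relatives have similar spectra, and directly spotted rhamnosus can come back as a weak zeae on an older stock Biotyper library such as 3.1.66, despite its many rhamnosus entries, so check your version. Scores of 1.83 and 1.91 are below the usual 2.0 species threshold, so they don't support an undeclared species, and six colonies are too few to establish absence. Passing controls show the instrument worked, but not that it can separate this group.

Tell the customer the result is under review, and ask them to hold the lot and send their PCR method and rhamnosus strain. Restreak both isolates, or replate retained capsules, and first run rhamnosus-specific PCR on the isolates themselves, because PCR on powder also detects dead cells. Use primers known to exclude zeae and casei, with rhamnosus as the positive control and zeae, casei and paracasei as negatives.

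Since this is a dispute, confirm positives with a second, independent assay. You can also run full ethanol, formic acid and acetonitrile extractions in duplicate beside a known rhamnosus. Look for scores above 2.0 with a clear gap, about 0.2, to the next species. If the PCR is negative or ambiguous, sequence pheS or the genome, as 16S can support rhamnosus but separates zeae from casei poorly. When replating, pick 20 to 30 colonies covering every appearance.

If they are rhamnosus, issue an amended report withdrawing both findings. If sequencing confirms zeae, that finding stands, but search more widely before calling rhamnosus absent. Either way, log the nonconformance, require confirmation before failing lots on low scores, and review earlier zeae calls.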